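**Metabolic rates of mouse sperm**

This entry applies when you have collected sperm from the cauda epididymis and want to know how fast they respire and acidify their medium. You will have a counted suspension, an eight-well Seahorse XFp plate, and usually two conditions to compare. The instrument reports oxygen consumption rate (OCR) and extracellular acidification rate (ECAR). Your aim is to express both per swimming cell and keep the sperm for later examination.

Leave the sperm unattached and load about eight million per well. The instrument senses just 2 µl of the 200 µl, so the usual million would put only 10,000 swimmers under the probe. Sticking them down raises the signal but hampers movement and recovery.

1. **Adjust to 100 × 10⁶ sperm/ml.** Use wide-bore tips to limit shear. Finish any capacitation now, because the assay medium lacks bicarbonate.
2. **Put 80 µl in each of six uncoated wells.** This ultimately places about 80,000 sperm in each measuring chamber. Two mice can supply enough. Keep two blanks for background correction.
3. **Spin at 1,300 × g for one minute in each plate orientation.** The temporary pellet lets you change the medium.
4. **Replace the supernatant with 200 µl of assay medium, resuspend, and fill the blanks.** Use modified Tyrode's at pH 7.4 and 37°C, substituting NaCl for HEPES and bicarbonate, which would mask acidification.
5. **Equilibrate for 12 minutes, then repeatedly mix for two, wait for one, and measure for three.** Although the density looks suffocating, oxygen returns fully between readings, and rates hold for roughly 50 minutes.
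6. **Inspect the traces, then average cycles three to six.** The first two tend to be unstable. Untreated rates should stay level. If raw oxygen fails to rebound, mix longer or load less.
7. **Subtract inhibitor-resistant rates to obtain basal values.** Use rotenone plus antimycin A (1 µM each) for OCR and 50 mM 2-deoxyglucose for ECAR, remembering that respiratory CO₂ also acidifies. Spare any wells needed for motility.
8. **Mix each well afterward and count 10 µl.** Divide its rate by (sperm per µl × 2 µl). Using the entire well's count makes the answer about 100 times too small. Look for settling, which biases it upward.
9. **Compare recovered sperm with an aliquot of the same age.** Motility after the run has not been established.

This load is a working value from one strain and instrument model, so titrate it if yours differ.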